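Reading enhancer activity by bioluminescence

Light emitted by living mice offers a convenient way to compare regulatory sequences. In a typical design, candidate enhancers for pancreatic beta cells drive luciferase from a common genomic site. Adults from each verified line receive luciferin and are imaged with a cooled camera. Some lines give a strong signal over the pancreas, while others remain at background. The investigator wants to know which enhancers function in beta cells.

Light output requires both a working enhancer and cells for it to work in. A line whose beta cells are depleted or have changed identity may be dark despite a functional enhancer. Sequencing, a common insertion site and imaging more mice leave this possibility untested.

Before classifying a dark line, co-stain pancreatic sections for luciferase and insulin, alongside an age-matched bright line. Sample throughout the organ, and use controls to define normal beta cell abundance and staining.

Luciferase in insulin-positive cells shows activity. A normal insulin pattern without luciferase supports no detectable activity at that age. If both are missing, report the line as inconclusive. Confirm that the staining worked, then examine a second beta cell marker and an independently derived line. Missing insulin proves neither that the cells died nor that the enhancer was responsible.

List the three outcomes separately with animal counts, and divide active lines by all lines tested. How often target cells are affected is poorly known, so check each dark line.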